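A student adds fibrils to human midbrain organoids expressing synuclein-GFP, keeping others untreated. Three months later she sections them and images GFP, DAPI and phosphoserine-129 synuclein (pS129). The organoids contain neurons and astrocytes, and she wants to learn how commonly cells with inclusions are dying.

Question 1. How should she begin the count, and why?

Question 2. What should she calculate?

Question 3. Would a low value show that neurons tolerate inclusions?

Answer 1. Mark intense, compact or flame-shaped GFP with pS129 concealed, setting thresholds on untreated organoids. In mice, the rare pS129-negative inclusions often accompany pyknotic nuclei, so insisting on that stain misses deaths.

Answer 2. She should divide pyknotic marked cells by all marked cells in each organoid. Splitting the result by pS129 afterwards tests whether the mouse pattern, unproven here, applies.

Answer 3. It would not. Astrocytes may survive with inclusions long after affected neurons have vanished, so she needs GFAP and NeuN staining to report them separately.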